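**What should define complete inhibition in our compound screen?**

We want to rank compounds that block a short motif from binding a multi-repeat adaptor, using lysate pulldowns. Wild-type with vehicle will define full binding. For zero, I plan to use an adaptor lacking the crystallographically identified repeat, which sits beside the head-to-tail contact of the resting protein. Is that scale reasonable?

**Best answer**

Your zero could exceed your maximum. A mostly closed wild-type may bind weakly, and deleting a repeat beside the closing contact can expose similar sites that outweigh the lost one. Destabilising point mutations carry the same risk. Define zero with a partner whose motif is deleted, and confirm that it approaches tag-only background. Evidence for such gains is limited, so compare your constructs at least three times, normalised to captured bait, and test the other repeats as short fragments before ranking compounds.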